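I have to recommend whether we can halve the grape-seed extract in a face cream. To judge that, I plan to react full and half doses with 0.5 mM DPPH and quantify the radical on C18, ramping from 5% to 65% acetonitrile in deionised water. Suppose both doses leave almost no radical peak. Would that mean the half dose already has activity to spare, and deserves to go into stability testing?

Two empty traces would not tell me that. A mostly aqueous, unbuffered gradient can convert DPPH to DPPH-H by itself. On Eclipse XDB-C18 it can take the entire peak at twice my concentration, so I must check my column before crediting the extract.

I need fresh DPPH without extract, run once on my ramp and once at a steady 60% acetonitrile, with the same flow and injection size. Neither eluent should contain acetic acid, which degrades the radical. I will record radical at 517 nm and DPPH-H at 330 nm. If areas and ratios agree, I can keep my concentration and interpret the samples normally.

If the ramp trades radical for DPPH-H, I will inject 0.5–2.5 mM and find where the radical/DPPH-H ratio settles, ruling out a saturated detector. Should it settle at 2 mM, I will try a final 2.5 mM first and repeat both runs.

Then I will retest both doses against DPPH alone on the same ramp, taking inhibition as the percentage drop from that control's area. I will choose the dose for stability testing from those values.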